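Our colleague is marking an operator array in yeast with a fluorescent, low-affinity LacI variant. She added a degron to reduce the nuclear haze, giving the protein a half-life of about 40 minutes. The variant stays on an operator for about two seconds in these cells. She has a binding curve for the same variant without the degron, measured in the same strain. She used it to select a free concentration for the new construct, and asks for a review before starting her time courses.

Rejecting her choice just because it involves a degron would cost her a needless round of cloning. Degradation lowers occupancy when it removes bound molecules at a rate comparable to, or faster than, their own dissociation. It multiplies the apparent Kd by 1 + kdeg/koff, which is why tight binders are better kept stable and expressed weakly.

Her variant leaves after about two seconds, so koff is about 0.5 per second. Its degradation rate constant is ln 2 divided by 2,400 seconds, or about 0.0003 per second. The factor is therefore about 1.0006. Almost every bound molecule departs on its own long before it could be degraded, and turnover makes no practical difference to occupancy at a given free concentration.

Her use of the existing curve is reasonable, and so is using a degron to reduce the haze. She should read the expected occupancy from that curve, confirm that the spots are clear in her first images, as with any new fusion, and go ahead with the time courses.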